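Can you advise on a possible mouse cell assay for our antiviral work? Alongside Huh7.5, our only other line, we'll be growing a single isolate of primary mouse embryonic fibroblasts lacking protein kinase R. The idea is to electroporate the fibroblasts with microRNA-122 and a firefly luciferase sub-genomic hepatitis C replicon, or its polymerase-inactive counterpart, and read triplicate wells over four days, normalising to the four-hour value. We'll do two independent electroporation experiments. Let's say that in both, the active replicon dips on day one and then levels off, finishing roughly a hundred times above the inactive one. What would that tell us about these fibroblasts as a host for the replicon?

The useful comparison is with your polymerase-inactive replicon. Both RNAs are translated on entry, and the four-hour normalisation accounts for delivery. After that, input RNA and firefly luciferase decay. For leftover input to explain your result, the active RNA would need to be dramatically more stable than an almost identical control, which is implausible. A dip followed by a plateau fits new RNA synthesis taking over as the input disappears.

I did consider whether stray Huh7.5 cells could supply the signal. They are so permissive that a small percentage could matter, and repeating the electroporation from the same isolate would not exclude them. But that requires an actual cross-contamination event, and nothing you describe points to one. With an efficient replicon, I would also expect them to give a pronounced climb after day one, and with passage they would tend to form recognisable epithelial islands among the fibroblasts. A low, steady level is quite consistent with modest replication in mouse cells. With normal separate handling, I would consider contamination unlikely, and a human-specific PCR is an easy way to document that if you adopt the assay.

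I would read the result as good evidence that these fibroblasts, supplied with microRNA-122, support polymerase-dependent replication of the sub-genomic replicon over four days. The hundredfold gap is a useful assay window, although it reflects the control's decay as well and does not mean hundredfold amplification. The conclusion applies to this isolate under these conditions. It does not show that losing protein kinase R or adding the microRNA was necessary, or that the cells support entry or particle production. A dose response with a known polymerase inhibitor, alongside viability, would be a sensible next step towards antiviral testing.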